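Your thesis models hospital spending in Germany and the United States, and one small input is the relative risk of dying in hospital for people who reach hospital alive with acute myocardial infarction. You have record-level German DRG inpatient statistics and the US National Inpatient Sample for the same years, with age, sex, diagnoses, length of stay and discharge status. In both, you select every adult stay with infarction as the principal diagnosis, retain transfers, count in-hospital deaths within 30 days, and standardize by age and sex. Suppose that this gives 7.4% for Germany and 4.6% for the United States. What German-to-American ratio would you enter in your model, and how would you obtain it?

Dividing 7.4 by 4.6 gives 1.61, but that compares inpatient stays, and your model concerns people who reach hospital alive. An American who arrives with an infarction and dies in the emergency department before admission generally never enters the National Inpatient Sample. In Germany, a comparable patient is usually billed as a short inpatient stay. The American figure therefore risks omitting some of the earliest deaths, which age and sex standardization cannot restore. The Nationwide Emergency Department Sample can supply them, although infarctions coded only as cardiac arrest will remain uncertain.

Transfers also separate stays from people. A transferred patient can contribute two records but only one death, diluting both rates. You can approximate episodes by removing stays ending in transfer to another acute hospital while retaining the receiving stays. If, for illustration, those are 15% of German and 9% of American records, the rates become 8.7% and 5.1%. This correction could thus widen the gap, and you cannot assume it cancels the other.

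Longer German stays leave more time for a death to occur in hospital. That would matter if you were comparing thirty-day survival or quality of care, but your input is death in hospital, so I would leave it unadjusted. Sampling error is negligible at this scale, provided you use the American discharge weights.

If emergency department deaths add about one percentage point to the American rate, the comparison becomes roughly 8.7% against 6.1%, or 1.4. That increment is an assumption, and your records alone cannot establish it.

Enter 1.4 provisionally, and obtain the final value by recomputing the standardized ratio with two corrections. Add American emergency department infarction deaths to both numerator and denominator, and remove acute transfers out from both countries' denominators. I am fairly confident the missing deaths inflate 1.61, but much less sure of the net correction.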